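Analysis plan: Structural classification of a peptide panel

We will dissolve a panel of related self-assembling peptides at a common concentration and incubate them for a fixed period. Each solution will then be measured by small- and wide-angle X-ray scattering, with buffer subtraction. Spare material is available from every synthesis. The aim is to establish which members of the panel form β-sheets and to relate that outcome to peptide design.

Classification will rest on spectroscopy and imaging. Scoring by the 4.8 Å reflection would risk false negatives, because β-sheet fibrils can pack in lattices that do not produce it.

1. We will convert peak positions using d = 2π/q and interpret changed patterns as changed packing.
2. We will remove trifluoroacetate and record amide I infrared spectra in D₂O, matching concentration, acidity, counterion and age to the scattering samples. A strong, narrow band near 1620 cm⁻¹ will count as support for β-sheets.
3. We will establish whether fibrils exist by cryo-electron microscopy and small-angle scattering. Elliptical cylinder fits will provide cross-sectional areas, πab, from the semiaxes a and b, as supporting evidence about packing.

Samples with the band and fibrils will be classified as β-sheet regardless of the reflection. A replacement peak near 6 Å will be provisionally attributed to sheet stacking, although it lies below 8–12 Å. That assignment rests on analogy and needs aligned-sample diffraction. Samples lacking the band will be assessed for other conformations, and those with only wide-angle data will remain unclassified.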